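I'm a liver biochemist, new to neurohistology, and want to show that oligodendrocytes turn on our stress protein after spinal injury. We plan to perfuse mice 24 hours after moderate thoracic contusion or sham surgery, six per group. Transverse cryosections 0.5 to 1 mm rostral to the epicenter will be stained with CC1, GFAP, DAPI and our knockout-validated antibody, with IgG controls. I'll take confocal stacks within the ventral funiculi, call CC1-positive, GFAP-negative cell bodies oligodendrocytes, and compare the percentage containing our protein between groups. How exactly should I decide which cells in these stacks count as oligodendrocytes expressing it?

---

Your knockout validation largely settles what the antibody recognizes, and excluding GFAP-positive cells handles most astrocytes that label with CC1. Leaked mouse IgG could attract the secondary used for CC1, but your IgG controls will reveal that if they include injured tissue. What remains is whether each round profile really is a cell.

An oligodendrocyte body is roughly 10 microns across, while ventral axons are normally a few microns or less. A day after contusion, however, interrupted transport can swell axons this close to the epicenter to 10 microns or more. Cut transversely, they are round and cell-sized, and they lack GFAP. They accumulate many proteins, possibly including yours, and could appear CC1-positive through nonspecific staining or adjacent oligodendrocyte cytoplasm. Axons so outnumber oligodendrocyte bodies in a section that swelling in even one percent could distort your count. Shams would have almost none, so the error would mimic induction. I am confident that swellings will be present, though less sure how they will stain.

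DAPI can separate the two, since axons have no nucleus. A maximum projection through 15 microns could lend a swelling its neighbour's nucleus, whereas optical sections about a micron thick should resolve them.

I would therefore start from nuclei, using coded stacks taken at half-micron steps with your protein's channel hidden. Accept a cell only when an intact nucleus lies within its own CC1-positive cytoplasm through consecutive planes and in both orthogonal views, without GFAP in that cytoplasm. Reject profiles whose nucleus is absent, merely adjacent or cut by the stack boundary. Then reveal your protein and score only signal inside that cell, using one threshold fixed from the controls, and calculate one percentage per mouse. Before the full count, costain a few injured sections for amyloid precursor protein or neurofilament to confirm that this rule rejects the swollen axons.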